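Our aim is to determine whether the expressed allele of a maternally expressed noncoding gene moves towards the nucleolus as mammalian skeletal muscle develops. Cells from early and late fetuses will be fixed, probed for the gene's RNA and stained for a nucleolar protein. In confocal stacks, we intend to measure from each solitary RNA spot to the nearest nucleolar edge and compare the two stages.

Solitary spots can sit far from their genes, as about three quarters of those for H19 do in fetal pig muscle. A shift in our spots therefore need not mean that an allele moved. At each stage, we will first examine 50–100 nuclei by RNA–DNA FISH, alongside a transcript known to remain at its locus. Our spots must disappear with RNase and adjoin an allele about as frequently as that transcript's. If both conditions hold, we will measure nucleolar distances from the tagged DNA. Failing that, our conclusions will concern only the RNA signal's position.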